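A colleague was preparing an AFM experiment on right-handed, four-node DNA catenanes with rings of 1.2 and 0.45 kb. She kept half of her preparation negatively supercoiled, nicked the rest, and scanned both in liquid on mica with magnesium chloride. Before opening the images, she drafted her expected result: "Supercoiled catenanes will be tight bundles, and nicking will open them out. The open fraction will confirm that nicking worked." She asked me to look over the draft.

These images record molecules after they have flattened onto a surface. A closed ring keeps ΔLk = ΔTw + Wr, but on mica with Mg²⁺ much of its linking deficit can move from writhe into twist, so most plectonemic crossings disappear. Meanwhile, right-handed interlinking induces positive writhe in the larger ring. Once nicked, that ring readily folds into a positive loop encircled by its partner, which bunches the crossings. Negative supercoiling opposes the fold.

Her prediction is therefore probably backwards, and her check could reject a successful digest. She should confirm nicking on a gel, then image nicked and supercoiled unlinked plasmids in the same buffer. If few plectonemes survive, the draft should predict more clustering after nicking and more open shapes before it.

She should then count crossing regions and their branches, scoring molecules as open, taut, bow-tie, clustered or unclassified before dropping untraceable ones. The evidence covers one geometry, close to hers, and the mechanism is only plausible, so blind scoring of both samples is a worthwhile test.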